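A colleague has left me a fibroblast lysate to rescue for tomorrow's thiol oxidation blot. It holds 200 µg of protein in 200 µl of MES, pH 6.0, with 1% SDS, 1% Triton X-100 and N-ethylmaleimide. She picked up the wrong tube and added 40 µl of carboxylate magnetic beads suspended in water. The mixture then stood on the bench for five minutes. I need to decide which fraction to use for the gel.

I should pull the beads aside with a magnet and use the supernatant. The ordinary expectation, that SDS keeps protein dissolved and off a negatively charged surface, is the right one here.

I did pause, because that expectation fails badly during SP3 cleanup. With these same beads and this same mildly acidic buffer, bringing ethanol to about 63% captures roughly nine tenths of the protein or more. The solvent probably loosens the detergent and aggregates denatured protein onto the beads despite their like charges. In that setting, I would look for my sample in the pellet.

But these beads went in as a suspension in water, and no ethanol followed. The addition merely diluted the SDS to about 0.8%, so nothing is driving aggregation.

I will leave the tube on the magnet for two minutes, transfer the clear liquid, and run our normal detergent-compatible protein assay. With 200 µg in 240 µl, I expect about 0.8 µg/µl. I will keep the beads until that reading is in, then load the gel as usual.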